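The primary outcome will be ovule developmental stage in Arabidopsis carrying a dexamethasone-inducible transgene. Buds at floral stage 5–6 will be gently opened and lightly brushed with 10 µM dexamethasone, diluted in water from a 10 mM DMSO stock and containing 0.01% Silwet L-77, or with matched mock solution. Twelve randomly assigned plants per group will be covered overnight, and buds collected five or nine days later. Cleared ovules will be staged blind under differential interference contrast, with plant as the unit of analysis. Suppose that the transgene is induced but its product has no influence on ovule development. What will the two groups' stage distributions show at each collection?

With an inactive transgene product, any difference must come from the treatment. The thousandfold dilution leaves 0.1% DMSO, which, like 0.01% Silwet, can increase permeability but is too dilute to be likely to injure buds after one application. Opening and brushing such small buds may bruise or dry some, while covering raises humidity and limits that drying. All these steps are shared with the mock group, so any losses or delays should be similar.

Dexamethasone is the only unmatched ingredient. It would have to shift development by a substantial fraction of a day to alter staging, but Arabidopsis has no native glucocorticoid receptor, and a single 10 µM application is ordinarily well tolerated. Toxicity from the activated driver occurs in some lines, although nothing here suggests it.

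The two groups should therefore show overlapping stage distributions at both collections, differing only by sampling variation. As a rough estimate, day five should show mainly young, premeiotic primordia, with the most advanced beginning to form integuments. Day nine should show later ovules with extended integuments and developing or nearly mature embryo sacs. Exact stages will depend on growth conditions, but both groups should advance together.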